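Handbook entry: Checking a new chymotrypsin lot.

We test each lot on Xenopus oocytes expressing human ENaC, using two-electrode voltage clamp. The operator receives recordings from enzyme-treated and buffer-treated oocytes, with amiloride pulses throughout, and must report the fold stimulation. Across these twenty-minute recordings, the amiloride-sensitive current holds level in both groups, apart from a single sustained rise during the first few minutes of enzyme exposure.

Use the ordinary ratio of plateau current to baseline current.

1. Look over the time courses first. A fixed early reading with subtraction of mock-treated ratios is needed when the response peaks and fades while the baseline climbs, as happens with trypsin in native collecting ducts. Here the buffer traces are flat and the stimulated current holds, so neither source of bias is present.
2. Measure the baseline at the last amiloride pulse before the enzyme. Take unblocked minus blocked current, because this removes leak and other amiloride-insensitive currents.
3. Repeat the measurement on the plateau. The exact minute is unimportant, because any point on a stable plateau estimates the same response.
4. Divide the plateau value by the baseline for each oocyte, which allows for differences in expression. No drift correction is needed.
5. Report the mean ratio, its spread, and the absolute currents, because a small denominator can make a ratio unreliable. File the buffer traces with the lot record to document the stability of the preparation.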